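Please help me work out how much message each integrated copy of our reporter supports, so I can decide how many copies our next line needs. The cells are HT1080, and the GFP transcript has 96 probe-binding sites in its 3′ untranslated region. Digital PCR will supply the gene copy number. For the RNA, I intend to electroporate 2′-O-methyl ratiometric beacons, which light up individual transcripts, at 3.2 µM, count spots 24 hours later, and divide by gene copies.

Fix the RNA count before dividing. In this HT1080 reporter, 1.6–4.8 µM beacon raises mRNA and protein at 24 hours, so you would size the new line from abnormal expression. Staining those same cells by in situ hybridization would only recount the enlarged pool.

Loading 0.4–0.8 µM detects transcripts equally well without noticeably changing expression. Timing matters too, because at 0.8 µM these cells show about three-quarters of their hybridization spots at 5 hours, but under half by 24.

Load 0.8 µM, count between 30 minutes and 5 hours, and base your design on detected transcripts per gene copy.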